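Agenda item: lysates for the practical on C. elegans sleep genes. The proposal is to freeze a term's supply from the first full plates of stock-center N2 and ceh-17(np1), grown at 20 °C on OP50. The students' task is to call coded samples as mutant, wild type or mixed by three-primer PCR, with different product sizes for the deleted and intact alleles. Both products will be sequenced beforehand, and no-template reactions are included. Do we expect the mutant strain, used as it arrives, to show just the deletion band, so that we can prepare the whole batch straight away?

The np1 allele is a deletion, and ceh-17 mutants are viable and fertile as homozygotes. The strain therefore needs no balancer carrying an intact copy, and selfing hermaphrodites keep it homozygous. Growth at 20 °C cannot restore deleted sequence, while using the first full plates leaves little opportunity for accidental mixing with N2.

OP50 contributes bacterial DNA to the lysates, but it has no ceh-17 locus to supply an intact band. Proteinase K would attack the polymerase if left active, which the normal heating step in worm lysis prevents. Freezing helps crack the worms, and any modest DNA breakage during a term's storage is unlikely to matter for short genotyping products.

The three primers compete for reagents, so mixed samples may give bands of unequal strength. That does not create an intact product in a pure mutant, where the internal primer's site is absent, and students need only score which bands are present. Sequencing both products beforehand establishes that the primers amplify the intended alleles, and generating those products will already show each strain's banding pattern. The no-template reactions cover contamination of shared reagents with earlier PCR products. Unrelated background mutations could matter for a sleep assay, but the students are scoring this locus alone, so outcrossing or isolating single-worm lines would add time without improving their calls.

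Yes, expect just the deletion band from the mutant strain as supplied. Prepare and freeze the whole batch from the first full plates.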